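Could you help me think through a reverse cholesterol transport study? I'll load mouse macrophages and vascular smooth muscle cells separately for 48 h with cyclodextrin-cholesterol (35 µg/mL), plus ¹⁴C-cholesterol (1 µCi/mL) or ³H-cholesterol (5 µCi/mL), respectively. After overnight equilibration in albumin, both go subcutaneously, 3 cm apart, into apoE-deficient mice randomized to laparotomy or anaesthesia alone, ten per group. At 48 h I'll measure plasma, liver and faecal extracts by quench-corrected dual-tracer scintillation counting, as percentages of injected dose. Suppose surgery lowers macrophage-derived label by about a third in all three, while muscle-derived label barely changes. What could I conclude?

Sharing a mouse could mislead if the cells competed for carriers or the signals mixed. However, the implanted cholesterol is small beside the animal's circulating pool, the sites are separate, and both groups receive identical implants. Quench-corrected dual counting accounts for ¹⁴C spilling into the tritium window, and substantial leftover spill would drag the muscle signal down too, which you don't see.

The pairing actually helps, because a general slowing of plasma transport or excretion should lower both labels. The fall already present in plasma points to an early step, probably release from the cells. You can conclude that surgery selectively impairs macrophage reverse cholesterol transport over 48 hours, largely sparing transport from smooth muscle cells.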